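When does a trend belong to the sampling? Ships collecting plankton for decades can record flat or falling water temperatures in a warming ocean. Their routes probably creep into colder waters, and adjusting for latitude doesn't remove the discrepancy. In general, if the things observed change along an axis, their differences become part of the slope.

**Exercise.**

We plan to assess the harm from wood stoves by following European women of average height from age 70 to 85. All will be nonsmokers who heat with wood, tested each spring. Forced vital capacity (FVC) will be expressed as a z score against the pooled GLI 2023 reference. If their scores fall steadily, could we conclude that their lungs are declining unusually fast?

**Solution.** The yardstick for ageing is built from different people at different ages. If their makeup shifts, the yardstick bends toward the group gaining ground. The reference's age axis matches the ships' decades, and its ancestry mix matches their route. Europeans, whose volumes are largest, dominate its oldest data, which probably makes normal decline look gentler. Women exactly following the earlier GLI 2012 curve would drift downward, and the stoves would be blamed.

So the fall alone would establish little. One constant weight per group cannot hold the mix steady, and GLI 2023 predicted FVC actually overtakes the 2012 European prediction at about 78 in women and 91 in men, lowering percent predicted thereafter. Repeat the analysis with GLI 2012 Other, which averages the groups while preserving their age trajectory. Report both if the conclusions differ, since it remains uncertain which better describes healthy ageing.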